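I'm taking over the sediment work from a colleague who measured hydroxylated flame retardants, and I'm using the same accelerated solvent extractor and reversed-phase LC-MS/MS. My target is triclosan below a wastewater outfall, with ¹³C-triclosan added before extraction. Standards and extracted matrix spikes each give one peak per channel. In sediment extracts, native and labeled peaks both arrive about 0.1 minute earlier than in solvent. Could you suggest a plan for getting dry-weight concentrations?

Ordinary single-peak quantification will do. Your colleague may have added two peaks together for 6'-OH-BDE 100, because that compound and its label transform into an earlier-eluting OH-pentaBDE, particularly during this type of extraction. Such treatment carries over to another analyte only if extracted spikes reveal a corresponding product in both channels. You are measuring triclosan, and your spikes give one peak in each. A small shift shared by native and label is consistent with matrix affecting retention.

Center the integration window on the labeled peak in each run. Accept the native peak when it coelutes and its confirmation ion ratio agrees with your standards, and leave any neighbors out. Calculate R as native area over labeled area, then fit the standards to R = a × (native/labeled concentration ratio) + b. Your result in ng/g is [(R − b)/a] × M/W, for M ng of label and W g of dry sediment.

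Include spike recoveries in the report, and examine your blanks, since triclosan from personal care products can contaminate samples.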